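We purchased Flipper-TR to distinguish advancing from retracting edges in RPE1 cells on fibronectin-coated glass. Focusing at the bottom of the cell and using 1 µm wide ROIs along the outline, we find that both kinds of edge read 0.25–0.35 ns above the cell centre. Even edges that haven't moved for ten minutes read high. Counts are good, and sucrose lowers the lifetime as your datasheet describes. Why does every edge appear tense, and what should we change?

Your ROIs sit in a rim, 1 to 2 µm wide, that reads high on glass whatever the edge is doing. The likeliest cause is geometry. The outline includes unadhered membrane, which reads roughly 0.25 ns above the adherent basal membrane at the centre. The sucrose response shows that the probe works, but not that this offset is tension.

The main change is to measure further inward and compare edges with each other. Record a two to three minute movie before FLIM and classify segments as advancing, retracting or stationary. Plot lifetime against distance from each edge, discard the outer 2 to 3 µm, and fit a slope out to about 10 µm. Expect a roughly linear decline behind advancing edges and little slope behind retracting ones. Alternatively, subtract matched 10 µm deep regions at advancing and retracting edges, so the rims roughly cancel. Pool about 10,000 photons per region or distance bin, keep acquisitions short enough to avoid motion blur, and analyse paired differences across cells.

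The cutoff is approximate, so check that moving it 1 µm inward barely changes the slope. Also check the intensity profile and take a short z-stack. A thin margin approaching twice the basal brightness suggests two membranes in focus. If the centre shows puncta and its lifetime falls with time, internalised dye is contributing, so image within about 30 minutes of staining and mask the puncta.

If no difference remains, try persistently polarised cells at a wound edge or on fibronectin lines. Any difference in weakly polarised cells may simply be too small to resolve.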